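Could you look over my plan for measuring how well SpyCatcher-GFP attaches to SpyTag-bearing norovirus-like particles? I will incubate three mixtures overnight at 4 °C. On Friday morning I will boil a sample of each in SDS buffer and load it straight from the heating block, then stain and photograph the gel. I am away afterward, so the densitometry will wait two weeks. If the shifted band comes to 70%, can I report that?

Discounting that 70% because of the two-week wait would be a hasty mistake. Bench experience with these particles shows that apparent coupling rises when boiled samples spend a long time in storage before electrophoresis. Yours go directly from the heating block into the wells, so they have no storage interval, and only a photograph waits for your return. Go ahead as planned. In each lane, divide the conjugate signal by the combined signal of coupled and uncoupled tagged capsid protein, and report the 70% if that is what you get.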